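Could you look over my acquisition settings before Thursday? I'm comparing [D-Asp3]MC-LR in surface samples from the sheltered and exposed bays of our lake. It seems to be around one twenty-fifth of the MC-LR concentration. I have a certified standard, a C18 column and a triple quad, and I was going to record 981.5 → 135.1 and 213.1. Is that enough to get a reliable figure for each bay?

Change the transitions first. Abundant MC-LR can come with isomers of your target that lack an Adda backbone methyl. They can coelute on C18 and supply both of your fragments, raising the result without failing retention or ratio criteria.

Use 981.5 → 539.3 for quantification and 375.2 for qualification, because together they pinpoint the demethylation. Keep the target resolved from [Dha7]MC-LR, which shares 539.3 and elutes near MC-LR. Also collect the 14 Da counterparts, 553.3 and 361.2, plus 585.3. Their abundance varies unpredictably enough that you should inspect both bays: aligned peaks beneath your target indicate these isomers.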